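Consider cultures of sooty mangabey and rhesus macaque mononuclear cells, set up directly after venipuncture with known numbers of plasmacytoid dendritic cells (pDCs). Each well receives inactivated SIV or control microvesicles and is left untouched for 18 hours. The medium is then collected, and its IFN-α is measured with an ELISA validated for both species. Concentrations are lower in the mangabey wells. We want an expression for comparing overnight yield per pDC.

Let r(t) be the rate at which a culture produces IFN-α at time t. What an assay sees depends on which part of that production it collects.

Intracellular staining collects approximately the area under r(t) from the addition of brefeldin A until harvest. Mangabey production is concentrated early, so a late addition excludes much of that area and can make responders appear negative. This is why staining calls for a block at about 2 hours.

Here the sample is medium that stayed on the cells throughout. Early secretion remains in the well, and the collection window starts at zero. For concentration C and volume V, it follows that

C × V ≈ (area under r(t) from 0 to 18 hours) − (uptake and degradation).

The burst is already included, so the standard calculation applies. For N pDCs per well,

net yield per pDC = (C with virus − C with microvesicles) × V / N.

This assumes that pDCs are the main source. No secretion inhibitor is needed, and adding one would suppress the quantity being measured. If the mangabey value remains lower after division by N, report a lower net overnight yield. The total alone does not say whether production was weaker or briefer.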